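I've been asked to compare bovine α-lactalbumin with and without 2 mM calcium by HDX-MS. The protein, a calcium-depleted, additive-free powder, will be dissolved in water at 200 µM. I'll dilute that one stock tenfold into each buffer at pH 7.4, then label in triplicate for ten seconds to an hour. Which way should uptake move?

One stock feeding two ion conditions makes me ask what else travels with the protein. A passenger from purification can alter one state and spare the other, so that it survives subtraction despite being equally concentrated in both. Imidazole from nickel elution does this to the serotonin transporter, raising exchange in K+ but scarcely in Na+, for no established reason. There it has to be removed, or tested in both ions.

That requires something to be carried over, however, and my stock is just protein and water. There's no additive for either state to respond to, and nothing for dialysis or an add-back series to address.

Calcium binding stabilizes this protein, so I expect lower uptake with calcium, especially around the binding loop and adjoining helices. I'll dilute directly as planned, and assign to calcium the differences that exceed my replicate error at consecutive times.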